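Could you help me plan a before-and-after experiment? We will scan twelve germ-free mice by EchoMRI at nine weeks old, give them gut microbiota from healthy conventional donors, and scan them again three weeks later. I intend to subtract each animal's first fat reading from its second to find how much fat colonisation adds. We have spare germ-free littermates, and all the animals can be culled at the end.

Simple subtraction could understate the gain or miss it entirely. At baseline, some of the bulky germ-free caecum is probably being scored as fat. Colonisation shrinks it, so spurious fat disappears while real fat may be accumulating. The error differs between animals, and adjusting body weights leaves it untouched. A final scan without the caecum cannot repair the baseline and may raise readings in colonised mice.

Build the experiment around terminal fat pad weights instead.

1. Randomise littermates to colonisation or continued germ-free housing, and cull them at the same age.
2. Take a final live scan for lean mass.
3. Have an assistant record body weight, then excise and weigh the full caecum out of the dissector's sight.
4. Have the blinded dissector weigh interscapular brown, inguinal and visceral pads using agreed boundaries.
5. Compare grams per pad, fitting pad mass = intercept + colonisation effect + slope × lean mass.

The pads provide an index of total fat. Support for the scanning error is still slim, so see whether your germ-free mice give higher final readings for a given pad total.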